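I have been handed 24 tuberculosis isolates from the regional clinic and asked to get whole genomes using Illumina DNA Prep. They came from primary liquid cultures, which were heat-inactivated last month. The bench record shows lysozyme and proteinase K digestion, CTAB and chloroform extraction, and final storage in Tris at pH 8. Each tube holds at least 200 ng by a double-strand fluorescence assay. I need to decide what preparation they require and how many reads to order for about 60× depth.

My first question is whether the extraction chemistry suits tagmentation, which needs double-stranded DNA. That would need testing if these had come from a diagnostic lysis reagent. Alkali separates strands, yet GenoLyse extracts can sequence well after precipitation and bead clean-up, while Xpert buffer extracts can fail despite high measured yields. With such a reagent, I would run a compatibility pilot before trusting either the chemistry or the concentration.

The bench record settles this, however. These cells went through enzymes and CTAB, and the DNA is in mild buffer. There was no alkaline lysis, and this is the conventional extraction against which shortcuts are judged. I have no reason to precipitate it again or run a reagent pilot.

I will make the libraries according to the kit instructions and do the usual concentration and fragment size checks. At roughly 20× median depth per million 150-base reads, I need about three million reads per isolate, so I will order four million for some margin. I will confirm mapping and depth when the run finishes.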